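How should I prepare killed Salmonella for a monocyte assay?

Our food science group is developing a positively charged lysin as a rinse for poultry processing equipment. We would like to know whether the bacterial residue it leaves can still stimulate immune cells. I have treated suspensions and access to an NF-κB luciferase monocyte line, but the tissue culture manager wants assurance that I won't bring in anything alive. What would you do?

Most people would push the suspension through a 0.22 µm syringe filter, but you might throw your answer away with it. Lysins like yours are suspected of clumping bacterial fragments, and filtration can remove all detectable activity. A low-binding membrane would still retain large clumps.

Give your manager clean plates instead. Adjust the treatment of washed cells until 100 µL, with the enzyme neutralized, produces no colonies after at least overnight incubation at 37°C. Check every batch, and explain that the detection limit is around 10 CFU/mL.

Then assay that suspension unfiltered, unspun and freshly mixed, with a filtered portion in neighboring wells. Use 20 µL per 180 µL of cells (about 50,000), appropriate antibiotics, and triplicate dilutions. Read at 20 hours against vehicle, enzyme-only and agonist controls, and check viability.

The unfiltered fold change over vehicle, U, answers your question. If it is clearly elevated and within the linear range, the filtrate's fold change, F, gives the share lost as (U − F) / (U − 1). Do measure this, since the sparse evidence comes from Pseudomonas and Salmonella may differ.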